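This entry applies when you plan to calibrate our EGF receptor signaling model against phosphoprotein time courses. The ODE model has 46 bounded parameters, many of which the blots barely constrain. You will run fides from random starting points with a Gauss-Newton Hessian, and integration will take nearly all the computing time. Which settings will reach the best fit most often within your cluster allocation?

A hurried setup would treat the exact trust-region subproblem solver as a free upgrade, since its algebra costs little beside integration. In fides fits like this, it usually delivers fewer successful starts per gradient evaluation, even with that algebra counted as free.

1. Select the two-dimensional solver, which minimizes within the plane of the gradient and Newton directions. With Gauss-Newton, it wins on roughly three models in four.
2. Permit repeated reflections at bounds, because a single reflection sacrifices about 40% of the efficiency on some models.
3. Keep the bounds plausible. Tight ones can exclude the best fit, while removing them consistently lowers efficiency.
4. Run both solvers from the same 100 or so starts with matching settings, because the ranking differs between labs.
5. Score a run as successful if it ends within two negative log-likelihood units of the best fit from either solver. Add starts if only a handful qualify, since small counts are noisy.
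6. Compare total successes and successes per gradient evaluation. Spend the remaining allocation on the two-dimensional solver unless the exact one is clearly ahead.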